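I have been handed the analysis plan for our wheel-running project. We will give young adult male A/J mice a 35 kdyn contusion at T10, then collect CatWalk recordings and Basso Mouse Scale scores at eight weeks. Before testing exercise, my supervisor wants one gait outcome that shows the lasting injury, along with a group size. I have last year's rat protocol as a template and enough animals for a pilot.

The usual choice would be regularity index, with 95–100% taken as normal, but A/J mice can score around 50% without an injury. Against that norm, I would call my shams impaired. Against the shams, I might call my injured mice recovered, because a mild contusion may add little to an already irregular step order. Print position and stride length are poor fallbacks, since both are also unusual in healthy A/J mice.

My main decision is therefore to make girdle support primary and four-paw support secondary. Girdle support is time spent on only the two forepaws or only the two hindpaws. It can reveal redistributed weight even when the footfall sequence is untidy. For each measure, I will calculate 100 × time on that paw combination / total time analyzed.

The evidence for this ranking is thin, so I will first pilot sham and injured A/J mice out to eight weeks. I will demote any measure on which they look alike, then fix the outcomes before the main experiment. The pilot also gives me a standard deviation and a difference. I need about 16 × (SD/difference)² mice per group for 80% power at two-sided α = 0.05, which means 16 if the difference equals one SD. Detecting a partial benefit from exercise will take more.

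At recording, I will confirm plantar stepping and average at least three uninterrupted crossings per mouse. I should resist raising the force to enlarge the effect, because at 60 kdyn these mice are unlikely to step well enough to measure.

I will compare against concurrent A/J shams with two-sided tests, without guessing which way support will move. Then I will add speed as a covariate, since a slow mouse keeps more paws down. Finally, I will check the Basso scores. If they remain low while gait shows nothing, I will suspect my readout.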